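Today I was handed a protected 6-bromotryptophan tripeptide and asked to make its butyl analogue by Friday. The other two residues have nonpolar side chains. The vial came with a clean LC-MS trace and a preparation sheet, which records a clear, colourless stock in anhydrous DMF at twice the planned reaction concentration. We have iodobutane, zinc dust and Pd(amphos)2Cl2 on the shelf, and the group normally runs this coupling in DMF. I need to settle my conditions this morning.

Getting the zinc active and dry matters most here. I will stir it in 2% HCl for four minutes, rinse it quickly with water, ethanol, acetone and dry ether, and dry it under vacuum at 100 °C for an hour. It will stay under argon and get another 30 minutes of drying before use.

Do those nonpolar residues call for a different solvent? Hydrophobic peptides can stall and shed bromine when they dissolve poorly in DMF, and that is when I would reach for 3:2 to 3:1 DMF/DMSO. But this stock is clear at double the concentration I need. There is no dissolution problem for DMSO to fix, so I will use neat DMF as usual.

I will degas the peptide solution for 30 minutes and put 4.4 equivalents of zinc and 10 mol% catalyst under argon. Then I will add DMF, four equivalents of iodobutane and the peptide, purge for five minutes, seal and stir hard at 40 °C for 24–48 hours. After centrifuging, I will check the product, bromide and debrominated peaks, purify by HPLC and confirm purity by NMR.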